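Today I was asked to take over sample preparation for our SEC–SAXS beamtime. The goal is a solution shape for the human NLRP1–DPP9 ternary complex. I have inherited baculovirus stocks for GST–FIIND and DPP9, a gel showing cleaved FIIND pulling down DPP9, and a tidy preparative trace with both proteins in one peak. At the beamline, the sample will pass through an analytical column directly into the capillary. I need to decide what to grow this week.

Where would my free UPA come from? Cleaved FIIND barely lets go of its own, so these stocks should give mostly the weak binary complex. That would explain the reassuring gel and trace, but the beamline column would dilute it apart, and I would be modeling DPP9 dimer.

I will coexpress a third construct, with SUMO attached directly to UPA residue 1213. Since other labs' findings conflict, I will first check batches with and without it by SEC–MALS. I want a UPA-dependent leading peak around 250–265 kDa, compared with 190–200 for DPP9 alone.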